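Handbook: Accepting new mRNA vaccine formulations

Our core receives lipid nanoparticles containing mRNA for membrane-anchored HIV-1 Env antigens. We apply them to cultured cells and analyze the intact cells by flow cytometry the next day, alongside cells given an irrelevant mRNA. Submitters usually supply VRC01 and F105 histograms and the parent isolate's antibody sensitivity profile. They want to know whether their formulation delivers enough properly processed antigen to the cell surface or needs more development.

1. Assess delivery with 2G12 and PGT121. Both largely ignore cleavage, and running two guards against a missing epitope. VRC01 can make successful delivery look like failure, because a shielded CD4 binding site may stain faintly even in an isolate it neutralizes.
2. Titrate PGT151, F105, b6 and 39F. PGT151 reports cleaved trimers, while the others reveal open or uncleaved protein.
3. Subtract the irrelevant-mRNA background, then divide each signal by the corrected expression signal. Keep these values separate. This step matters most, since VRC01/F105 is uninformative when both stains approach background.
4. Derive acceptance limits from cleaved and uncleaved standards using that same expression antibody, because no general limits exist.
5. Provisionally accept strong PGT151 with weak non-neutralizing binding, irrespective of VRC01. Return antigens with strong non-neutralizing binding. Report expressed antigens showing neither as inconclusive, since epitopes may be absent.
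6. Verify each new antigen by precipitating it from the plasma membrane fraction with a cleavage-independent antibody. Expect mainly gp120 on the blot, beside an uncleaved standard showing gp160. This check is necessary because the staining approach rests on very few Envs.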